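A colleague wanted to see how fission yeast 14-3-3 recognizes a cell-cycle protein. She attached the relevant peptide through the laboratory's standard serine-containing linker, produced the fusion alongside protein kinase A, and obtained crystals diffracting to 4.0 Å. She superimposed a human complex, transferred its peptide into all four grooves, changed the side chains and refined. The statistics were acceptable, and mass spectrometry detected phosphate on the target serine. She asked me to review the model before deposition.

At 4.0 Å, a map says little about side chains, but it can still show where a chain comes from and roughly how long it is. Her model ignores that information. PKA can apparently modify a linker serine with arginines two or three residues downstream, which may bind backwards and fill the same phosphate pocket. Her spectra show that the target is modified, but they cannot show that it is bound.

I recommended recalculating maps from the model before peptide was added and checking that each peak belongs to a chain, since an isolated one might be sulfate. She should then follow each tether from the conserved C-terminal tryptophan, including those of neighboring dimers, count the residues that fit, and record the end at which it enters the groove. Candidates n residues along cannot reach beyond about 3.5 × n Å. A continuous connection about five residues too short would implicate the linker.

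Every reachable serine or threonine needs identical refinement in both orientations, with the four grooves judged separately on omit density and geometry. Unresolved grooves should be deposited as backbone and phosphate, marked ambiguous. Reversed binding has only slight support so far, and remaking the fusion with glycine replacing the linker serines would check it here.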